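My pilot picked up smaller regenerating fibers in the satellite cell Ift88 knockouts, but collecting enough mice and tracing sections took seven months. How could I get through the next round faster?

I'd automate the tracing and breed the whole cohort at once, which could bring the next round down to four or five months.

1. Size the study from your pilot. Use the variation between mice, choose one primary endpoint, and keep only the time point with the clearest difference. An effect of 1.5 standard deviations needs about eight or nine mice per group.

2. Make every pup usable. Cross Cre/+, flox/flox males to flox/flox females for half knockouts and half Cre-negative controls. Six trios started together should give roughly 40 to 60 pups within a few weeks. Use both sexes, balanced across groups, and give everyone tamoxifen.

3. Work in batches. Induce at eight weeks, keep the pilot's washout and injury, and include both genotypes on every procedure day. Freeze the uninjured leg too, so follow-up questions don't need new mice.

4. Stain for easy segmentation. Cut 10 µm midbelly cryosections, stain for laminin and DAPI, and scan whole sections at 10x or 20x. Freeze carefully in nitrogen-cooled isopentane, because ice holes cause much of the manual correction.

5. Let software draw the outlines. I'd use Cellpose with LabelsToROIs in Fiji, which takes minutes per section. MyoVision or MuscleJ are good alternatives if you want a packaged muscle workflow. Report minimum Feret diameter of centrally nucleated fibers, since it tolerates oblique cuts, and treat each mouse as one observation.

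Your traced pilot sections are a ready-made validation set. While the mice breed, check that the software recovers the same genotype difference, paying particular attention to the smallest fibers, because default size filters can discard exactly your phenotype. If it misses them, retrain on a few corrected images, then lock the settings and run blinded.

If breeders are the bottleneck, ask your transgenic core about IVF to produce one age-matched cohort. If sectioning is, book the histology core now.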